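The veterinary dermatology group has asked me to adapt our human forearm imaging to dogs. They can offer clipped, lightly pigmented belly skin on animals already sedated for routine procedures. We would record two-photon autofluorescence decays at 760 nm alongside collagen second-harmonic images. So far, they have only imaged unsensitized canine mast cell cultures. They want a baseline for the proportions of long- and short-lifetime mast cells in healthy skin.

Above all, I need to find which group is dimmer in living dog skin and build the acquisition around it. The cultures can't tell me. Unsensitized human cultures are brighter when their lifetimes are long, but in living human dermis the short-lifetime cells outshine the others by a little over two and a half times. If dogs are similar, settings that show the obvious cells nicely will undercount the long-lifetime group. The human ratio comes from a single instrument and its cause is unknown, so it is only my starting guess.

1. I'll establish a safe power for this skin and hold it constant. Signal grows with power squared, so I can't transfer photons per milliwatt from another setting.
2. For the pilot, I'll look near superficial vessels for granular cells roughly 10 µm wide, deliberately inspecting collagen gaps for faint ones. The human search depth of 80–120 µm may need changing.
3. I'll fit two exponentials and combine their amplitudes and lifetimes as τm = (a1τ1 + a2τ2)/(a1 + a2). I'll try groups above 1,000 ps and below 800 ps, then check the canine distribution. Shape and granularity must also fit, because macrophages and dendritic cells can overlap in lifetime.
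4. I'll compare binned counts at matched depths and set exposure to pilot time × required photons / dim-group photons. If a six-second pilot supplied a third of what my fit needs, I would use eighteen seconds. The detection threshold must also sit low enough to keep those cells.
5. I'll revisit some fields with more time and a lower threshold. If the dim group's share grows, I'll adopt those settings and check again.

My report will give the baseline as lifetime groups among probable mast cells, since these images prove neither cell identity nor activation.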